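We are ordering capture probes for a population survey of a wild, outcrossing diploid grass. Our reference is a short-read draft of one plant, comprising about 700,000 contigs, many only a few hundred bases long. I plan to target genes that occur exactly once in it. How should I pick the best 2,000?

Map your reads onto the draft before selecting anything. After duplicate removal, compare depth and SNPs per base with the coverage and heterozygosity expected from raw-read k-mers. Shortfalls in both, alongside excess length, suggest alleles assembled separately, so your rule would reject good targets. Local excesses suggest merged paralogs masquerading as unique genes.

A splintered heterozygous draft can be half again too long yet lack real sequence, which discarding small contigs cannot restore. Try adjacent assembler settings, since one increment can matter, and design from a contiguous version meeting those expectations.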